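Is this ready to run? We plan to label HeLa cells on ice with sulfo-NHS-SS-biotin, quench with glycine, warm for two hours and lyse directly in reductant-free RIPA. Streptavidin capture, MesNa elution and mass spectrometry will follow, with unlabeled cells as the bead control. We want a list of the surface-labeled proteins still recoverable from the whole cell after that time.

This resembles an endocytosis assay, where location is inferred from which label survives stripping. Whenever removal is used to distinguish two pools, the remnants of one get credited to the other. Surface biotin missed by MesNa can thus pass for internalized protein. The amount differs between labs, so you would need to check it for an uptake experiment.

Your plan, however, has no stripping step and makes no claim about location. MesNa only releases proteins from the beads, and a labeled protein still on the surface belongs on your list as much as one in an endosome. Masking surface biotin would discard signal that you want. Run it as written.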